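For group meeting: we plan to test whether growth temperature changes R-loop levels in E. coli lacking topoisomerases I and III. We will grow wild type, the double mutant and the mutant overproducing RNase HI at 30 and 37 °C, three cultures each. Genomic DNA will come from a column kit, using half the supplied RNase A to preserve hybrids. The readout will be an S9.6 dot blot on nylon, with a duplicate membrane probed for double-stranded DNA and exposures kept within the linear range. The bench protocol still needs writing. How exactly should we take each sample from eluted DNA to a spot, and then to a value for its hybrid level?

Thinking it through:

The value has to reflect hybrids, so I first need to ask what else in this eluate S9.6 could bind. It also recognizes double-stranded RNA, and silica columns retain RNA. With half the RNase A, structured ribosomal fragments and sense-antisense duplexes could survive, in amounts that vary with genotype and temperature. The DNA membrane would not reveal that, and RNase HI overproduction cannot settle it because it also changes the mutant's physiology. Adding more RNase A risks digesting hybrids, especially at low salt, so RNase III is the better tool.

Loading differences and saturation worry me less, given the duplicate membrane and linear exposures. Some R-loops may collapse during extraction, but identical, gentle handling should keep the comparison useful. RNA background is the risk I think most likely to change the conclusion, though I cannot predict its size.

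I would therefore measure DNA with a double-strand-specific dye and digest about 2 µg per culture with RNase III in magnesium buffer, starting with 30 minutes at 37 °C. A pilot should confirm that this dose removes a double-stranded RNA standard while sparing a synthetic hybrid. After repurifying, I would split each sample equally, incubate one half with RNase H and the other with buffer alone for an hour at 37 °C, and stop both with EDTA. Without denaturing, I would spot 200, 100 and 50 ng from each half in equal volumes on both membranes, UV crosslink, block and probe, keeping the samples being compared on the same sheet.

For each spot, I would subtract local background and divide the S9.6 signal by its matching DNA signal. The hybrid level is the mock-treated ratio minus the RNase H-treated ratio, both after RNase III, averaged over the linear dilutions. That gives one value per culture, three per condition, for testing whether the temperature effect depends on genotype.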